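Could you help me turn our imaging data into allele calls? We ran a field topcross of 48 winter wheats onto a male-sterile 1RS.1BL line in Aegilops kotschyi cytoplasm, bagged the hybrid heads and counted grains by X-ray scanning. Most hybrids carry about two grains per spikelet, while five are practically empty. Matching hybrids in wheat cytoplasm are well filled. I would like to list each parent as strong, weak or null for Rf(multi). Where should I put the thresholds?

Leave those five parents unclassified for now. The scanner can show that a head is empty, but a wheat with functional Rf(multi) can give an almost sterile F1 and then restore normally one backcross later, still with a single copy. No threshold separates that case from a true null. Your filled controls implicate the cytoplasm without placing the fault on 1BS.

Here is my plan.

1. Pollinate the five hybrids with the 1RS.1BL maintainer. The progeny keep kotschyi cytoplasm, and any intact 1BS comes from the parent under test.
2. Use markers to retain the 1B + 1RS.1BL plants, about half of each family.
3. Grow them beside a known single-dose restorer, the sterile tester and wheat-cytoplasm controls.
4. Bag heads before flowering, scan them at maturity and divide grains by spikelets for each plant.

Call the allele functional if carriers match the single-dose control, usually near two grains per spikelet. That is the likeliest result, although the evidence covers few accessions. Families that stay empty need further backcrosses and a second tester before you enter "null".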